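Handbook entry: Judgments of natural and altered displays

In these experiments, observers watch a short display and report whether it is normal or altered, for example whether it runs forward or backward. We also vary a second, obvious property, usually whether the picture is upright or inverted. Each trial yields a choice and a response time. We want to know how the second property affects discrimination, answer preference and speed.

1. Give each orientation its own block, changing only at a break. Shuffling everything seems safest, but observers may let "looks normal" stand in for "runs forward", and switching may slow inverted trials most. The schedule could thus create bias and speed differences. Expect a real sensitivity difference to survive blocking.
2. Start half the observers with each orientation, so that practice favors neither. Check later whether order matters.
3. Use matched clips, with equal numbers of each direction shuffled within blocks, to keep answers unpredictable.
4. Accept responses after playback, which equates viewing time.
5. Separate sensitivity from bias for each observer and orientation: d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2. H and F are the proportions of forward and backward clips called "forward", and z is the inverse cumulative normal. Analyze log response times.
6. Compare c across orientations and with zero, since a general "forward" preference (negative c) can persist.

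The evidence is limited and the mechanisms are unproven. To check, randomly assign observers to equally long mixed or blocked sessions and test the design-by-orientation interaction.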